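Components that draw on a common, limited resource cannot be assumed to keep their separate activities when mixed. In reconstituted DNA mismatch repair, a polymerase makes background product with the help of a ring-shaped clamp. Adding slightly more mismatch sensor than clamp almost eliminates that product, possibly because the sensor monopolizes the ring. If so, supplying extra clamp should bring the product back.

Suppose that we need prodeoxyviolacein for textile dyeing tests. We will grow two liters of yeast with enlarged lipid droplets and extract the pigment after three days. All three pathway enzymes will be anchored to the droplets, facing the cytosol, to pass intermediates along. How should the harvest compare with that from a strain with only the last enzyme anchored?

The droplet surface corresponds to the clamp, the last enzyme to the polymerase, and the other fusions to the sensor. Anchored proteins seem to compete for that surface, so the triple strain may supply much less dye. The analogy misses one further cost, which is that anchoring this pathway's middle enzyme lowers titer even on its own. More surface might therefore not repair the loss.

Before scaling up, screen single anchors. Start with the last enzyme, whose substrate is the most hydrophobic, and try both orientations, since facing inward can roughly double its benefit. Then try the first enzyme facing the cytosol, and leave the middle one free. Co-anchoring has matched or slightly beaten single fusions in other laboratories' pathways, so grow any combination of helpful fusions beside the best single one, and use the higher producer for the two-liter batch.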